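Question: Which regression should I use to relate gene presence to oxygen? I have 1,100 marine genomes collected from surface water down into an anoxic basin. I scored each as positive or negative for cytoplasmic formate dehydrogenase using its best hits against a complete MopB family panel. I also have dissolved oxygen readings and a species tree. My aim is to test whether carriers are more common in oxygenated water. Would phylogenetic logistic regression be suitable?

Best answer: Similarity scores barely register whether a MopB protein still has its metal ligand. Consequently, the cofactor-less complex I subunit Nqo3/NuoG can receive a formate dehydrogenase label even from a panel containing Nqo3. Because complex I is common in aerobes, your false positives may follow oxygen and produce the very association you are testing. Your regression is reasonable, but it cannot repair that.

Rebuild the presence column by checking the ligand in each hit, with no exemption for high scores. Find the genes in the DNA and translate them in full so that selenocysteine is not taken for a stop. Align them alongside verified enzymes and Nqo3, and identify the metal-ligand position from an enzyme structure, taking care to skip the iron-sulfur cysteines. A genome is positive if at least one candidate has cysteine or selenocysteine there. Drop cleanly aligned candidates lacking it, and flag incomplete or ambiguous ones. Cross-check with a gene tree and operon context.

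Fit the model twice, with flagged candidates counted and uncounted, and report the proportion of hits dropped. Any remaining trend concerns gene carriage and does not establish activity or reaction direction.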